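A microbiologist who finds an extra gradient peak where unfinished ribosomes sediment would naturally assume that the test drug blocks assembly. Yet I read that long, cold exposure to vancomycin, which attacks the cell wall, can put a particle in the same place, possibly because cells burst.

Tubulin blots hold a similar trap. The enzyme TTLL11 adds glutamate chains both to tubulin and to an unknown protein that runs between the two tubulin bands. Counting that whole region makes mutants that barely modify tubulin look active. In both cases, something gets its name merely by turning up where it was expected.

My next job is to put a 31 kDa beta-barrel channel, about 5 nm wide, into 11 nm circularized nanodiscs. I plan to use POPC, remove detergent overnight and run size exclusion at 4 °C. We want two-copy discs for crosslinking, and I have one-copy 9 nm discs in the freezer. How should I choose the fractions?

I too would be naming particles by their position. A separation reports one overall property, and different compositions can give the same value when a gain offsets a loss. My column corresponds to the gradient or gel, and the presumed pair to the presumed precursor or tubulin. But I have no foreign material to exclude. My complication is lipid, which a second barrel must push out. If I simply take the early peak, I may spend the whole experiment crosslinking lone channels.

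The direction is a fact about these discs that neither parallel predicts. Two-copy discs can elute later than one-copy discs, probably because protein replaces lipid inside a fixed belt and leaves a compact oval. They can even co-elute with one-copy 9 nm discs, so my frozen sample can't identify them.

Two barrels span 10 nm and my bilayer only about 9, so I'll provisionally mark the later peak as two-copy. I'll keep the peaks apart, count barrels in cryo-EM class averages from each, and cross-check by calibrated gel densitometry, taking copy number as twice the molar ratio of channel to scaffold.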